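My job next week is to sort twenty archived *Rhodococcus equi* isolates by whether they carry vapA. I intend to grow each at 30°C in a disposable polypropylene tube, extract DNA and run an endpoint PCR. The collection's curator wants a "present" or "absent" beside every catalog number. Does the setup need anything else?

The combination of vapA and polypropylene makes me pause. Some plastic tubes turn this gene on at 30°C, which spoils a culture intended as a low-expression reference. If the curator wanted baseline RNA or protein levels, I would reach for glass.

But my template is DNA, and the question is only whether the gene is there. An isolate carrying vapA will give the same yes whether it is transcribing the gene heavily or hardly at all. Whatever sets off the induction has no bearing on that call.

So I'll grow the isolates as planned and extract total DNA, which includes the plasmid that carries vapA. I'll run the PCR with a known carrier, a known negative strain and a water blank. I'll also amplify a chromosomal target, so that a failed extraction doesn't get entered as a missing gene. Provided the controls behave, a vapA band of the expected size means "present," and the chromosomal band alone means "absent." I'm using the polypropylene tubes already on the shelf.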